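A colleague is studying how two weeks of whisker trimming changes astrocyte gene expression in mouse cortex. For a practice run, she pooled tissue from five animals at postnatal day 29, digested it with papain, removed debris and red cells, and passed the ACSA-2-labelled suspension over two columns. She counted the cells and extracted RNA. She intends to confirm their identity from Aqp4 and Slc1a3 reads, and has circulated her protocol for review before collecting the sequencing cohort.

The protocol needs an O4 depletion ahead of the astrocyte selection. At this age, oligodendrocyte-lineage cells can make up a third of an ACSA-2 eluate, leaving astrocytes near 60%. Some probably display the target antigen, ATP1B2, so her second column would simply catch them again. Abundant Aqp4 and Slc1a3 reads would only identify the majority population.

After red cell removal and Fc blocking, she should add anti-O4 beads at the datasheet dose for 15 minutes at 2–8°C. She should then wash the cells, load them onto a rinsed MS column on the magnet, and collect the flow-through with three 500 µL washes. This unbound fraction goes into her existing ACSA-2 procedure. A reasonable expectation is about 85% astrocytes and 6% residual O4-positive cells.

Because the evidence for those values is limited, her next practice suspension should be halved, sorted with and without depletion, and stained for ACSA-2, O4 and viability. Trimmed and control samples also need separate purity checks, since a difference in contamination could pass for an effect of sensory deprivation.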